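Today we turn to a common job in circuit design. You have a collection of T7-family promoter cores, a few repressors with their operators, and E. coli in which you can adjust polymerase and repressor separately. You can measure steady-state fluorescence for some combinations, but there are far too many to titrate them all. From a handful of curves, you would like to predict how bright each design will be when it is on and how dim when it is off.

Your first instinct may be that enough repressor takes everything down to one baseline. These promoters, however, keep leaking, and the leak follows their drive: polymerase level T divided by the core's activation constant K_A. Call that x. Ten times the drive means about ten times the leak above background, so even a fitted constant floor misleads you when you swap cores.

Write this down:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

R is repressor level. The fraction describes competition for the promoter. The last term sits outside it, and stays linear, because leak keeps climbing after activation saturates. Background β, maximum α and exponent m are shared for one polymerase. The core owns only K_A.

Begin by calibrating T and R with a reporter expressed from the same inducible cassettes.

Next, measure every assembled promoter without polymerase. Operators and junctions occasionally create host promoters. Redesign those constructs or add their activity to β.

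Then titrate polymerase on a reference core without repressor, fitting α, β, K_A and m. Don't force m to equal one.

Now comes the crucial measurement. Hold drive fairly high and raise repressor until output clearly levels off. The transition gives K_R and n. The plateau gives δ = (floor − β)/x. Make sure repressor is still increasing there, since a saturated inducer can imitate a floor.

For each further core, get K_A from unrepressed output at subsaturating polymerase.

Finally, saturate with repressor using a very different core and a second polymerase level. Floor minus background against x should form one line through the origin. Include that second level, because the evidence there is thinner. Compare predictions on log axes, where floor errors show.

Refit K_R, n and δ whenever you change repressor, operator number, operator position or polymerase type. Remember that δx is empirical, and don't assume transfer for σ70 promoters or when many binding sites deplete free regulator.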